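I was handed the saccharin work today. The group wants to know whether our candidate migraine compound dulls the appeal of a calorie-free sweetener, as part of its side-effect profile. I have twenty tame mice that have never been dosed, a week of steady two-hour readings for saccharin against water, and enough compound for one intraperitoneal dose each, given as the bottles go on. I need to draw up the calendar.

Ordinarily I would dose and compare preference with last week's, but an unfamiliar injection alone can raise water drinking, lowering the sweetener's share while its intake hardly moves. The limited evidence concerns sucrose, so I should check with saccharin by giving vehicle first.

I'll reserve two weeks for vehicle injections before each session, every day until dosing, since gaps may let the response persist. Water on injected days will decide when we start, provisionally after three consecutive sessions with water and preference back in last week's range. Those become my baseline, and some mice will stay on vehicle.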